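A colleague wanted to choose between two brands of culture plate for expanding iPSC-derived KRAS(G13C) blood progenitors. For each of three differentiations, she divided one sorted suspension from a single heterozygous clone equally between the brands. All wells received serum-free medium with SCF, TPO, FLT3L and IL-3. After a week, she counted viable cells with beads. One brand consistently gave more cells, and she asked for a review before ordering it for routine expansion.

Her comparison supports the order. Seeing KRAS(G13C) alongside IL-3 calls for care when the aim is to rank mutant against wild type. These mutants can cycle and survive better than wild type in SCF plus FLT3L, yet yield fewer cells once IL-3 is included. Laboratories have had mixed results on that reversal, so anyone ranking genotypes should check it in their own lines.

Here, however, both brands received cells from the same suspension. Genotype and cytokines were identical on both sides, so a difference in how two genotypes respond to IL-3 cannot explain the gap. She also measured the outcome she cares about, which is the number of living cells produced in her expansion medium.

She should finish the analysis as usual. For each well, she multiplies viable events by beads added and divides by bead events. She then takes the ratio between brands within each differentiation and reports its average and range. If the gain is worth any difference in price, she can buy the better plate.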